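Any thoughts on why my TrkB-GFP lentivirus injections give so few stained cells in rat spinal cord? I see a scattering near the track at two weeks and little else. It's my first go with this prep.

My best bet is low functional titre. TrkB-GFP is a large insert, which reduces yield, and lentivirus normally spreads only about a millimetre or less from the track. Two weeks is long enough to see expression.

I'd work through the causes in this order.

1. The prep may be weak. Titrate a fresh aliquot on HEK293T cells beside a proven GFP virus, since p24 and RNA titres overstate infectivity. Aim for at least 10^8 transducing units per ml, ideally 10^9, and concentrate or remake it if it falls short.
2. The injection may have refluxed. Use a fine glass pipette, deliver about 1 µl at 0.1 to 0.2 µl per minute, and wait five minutes before withdrawing. Space several sites about 1 mm apart.
3. You may be missing faint cells, as membrane fusions are much dimmer than free GFP. Stain with anti-GFP, because anti-TrkB also detects endogenous receptor, and add amplification if needed. If staining stays borderline, RNAscope for GFP mRNA, scored against a negative-control probe, can check for cells with too little protein to see.
4. The promoter may suit your cells poorly. CMV can be weak in neurons, where synapsin is usually better.

Titrate and restain spare sections first, since neither needs new animals. If both check out, inject two or three rats with a titre-matched GFP-only virus. Poor labelling there implicates delivery or a shared promoter, while good labelling implicates the fusion. For coverage across several segments, consider AAV with a compact promoter, keeping the genome under about 4.7 kb.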